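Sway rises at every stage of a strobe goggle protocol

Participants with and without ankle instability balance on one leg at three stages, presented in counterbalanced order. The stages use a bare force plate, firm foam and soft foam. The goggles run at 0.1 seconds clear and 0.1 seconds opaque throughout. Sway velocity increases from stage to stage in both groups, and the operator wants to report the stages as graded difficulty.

Most people would rank the stages and test for a trend, and that is correct here. Ranking becomes unreliable when stages use different strobe settings, because longer opaque intervals both block more vision and slow the flicker. These goggles stay at 50% occlusion and 5 Hz, so only the surface changes, and softness does act as a dose. Fit a repeated-measures model with group, ordered stage and their interaction. Report the rise as the effect of an increasingly soft surface under one constant visual condition.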